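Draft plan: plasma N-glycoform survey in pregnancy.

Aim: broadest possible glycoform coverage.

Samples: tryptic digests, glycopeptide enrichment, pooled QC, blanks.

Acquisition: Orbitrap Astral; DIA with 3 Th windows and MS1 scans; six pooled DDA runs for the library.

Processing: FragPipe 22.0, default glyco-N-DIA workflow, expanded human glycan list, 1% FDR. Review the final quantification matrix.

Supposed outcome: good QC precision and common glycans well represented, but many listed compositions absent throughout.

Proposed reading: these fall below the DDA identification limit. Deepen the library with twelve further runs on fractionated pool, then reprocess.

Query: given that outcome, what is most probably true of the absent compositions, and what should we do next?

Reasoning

A composition reaches the final matrix only if it is searched, identified, converted into a library entry and then quantified. Absence from that matrix cannot show which step failed. Good QC precision argues against unstable preparation or acquisition, but it describes only the survivors.

Some absences are expected, since an expanded human list includes glycans that plasma barely contains. Low abundance is also plausible, and enrichment or the precursor range could disfavour certain structures. However, six DDA runs of enriched material on an Astral should reach well beyond the common glycans, and each composition has many possible carrier peptides. Consistent loss of whole compositions therefore raises the possibility of a filter acting on the modification itself.

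The expanded list combined with a default workflow offers such an opening. MSFragger searches glycans as mass offsets, whereas library building through EasyPQP ordinarily matches modification masses to definitions based on Unimod, which covers only some glycan compositions. An unusual glycan could thus be confidently identified and then dropped during conversion or the handover to DIA-NN. Common glycans would pass and quantify precisely, just as supposed. Fractionation would not help, because new identifications would meet the same barrier.

The leading expectation is that a substantial share of the recoverable compositions were already detected and then lost in processing. This is an inference from the pipeline's structure, and the exact behaviour of version 22.0 needs confirming.

The twelve runs should wait while the compositions passing FDR in psm.tsv are compared with those in the library, the DIA-NN report and the matrix. If identified compositions disappear at conversion, the remedy is to supply their modification definitions, rebuild the library and reprocess the existing data. Fractionation is justified only for those that were searched but never identified.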